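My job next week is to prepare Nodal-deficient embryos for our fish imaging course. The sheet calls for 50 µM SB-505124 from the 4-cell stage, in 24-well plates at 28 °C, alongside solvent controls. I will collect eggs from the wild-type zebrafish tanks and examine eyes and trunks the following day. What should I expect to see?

This exposure starts very early, on a schedule I am taking on trust. Such schedules can fail when they move between species, because a stage that tolerates a drug in one may not in another. With medaka I would expect trouble: they reportedly disintegrate, for unknown reasons, if given this inhibitor before the blastula stage. They need a blastula start, when just 7.5 µM gives somite loss, severe neural defects and frequent cyclopia.

My eggs, though, will be zebrafish, the very species in which this dose and timing work. I expect embryos resembling Nodal mutants, with cyclopia and missing trunk somites, beside normal controls. I will add 50 µM at the 4-cell stage, as written.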